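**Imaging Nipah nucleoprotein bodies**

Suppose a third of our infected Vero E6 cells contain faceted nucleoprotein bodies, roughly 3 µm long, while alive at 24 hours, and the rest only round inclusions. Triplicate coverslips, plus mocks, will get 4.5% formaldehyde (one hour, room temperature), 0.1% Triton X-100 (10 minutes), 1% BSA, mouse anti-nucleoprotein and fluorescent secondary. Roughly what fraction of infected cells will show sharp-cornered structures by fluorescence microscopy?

Let's start with the living cells, where a third already contain faceted bodies, and ask what could change that count.

Could fixation or detergent create corners? Facets require molecules to pack in an orderly way, whereas formaldehyde crosslinks them roughly where they sit. Triton arrives after an hour of fixation, when the protein has little freedom to rearrange. We might get slight shrinkage or irregular clumps, but shifting our fraction appreciably would require micrometre-scale straight edges to form in many cells with only round inclusions. That is very unlikely.

Could we miss real bodies instead? Antibody may penetrate a dense, crosslinked body poorly, but a stained rim still traces its corners. At 3 µm, each body is roughly ten times our lateral resolution, so only a few should be lost to awkward orientation or bright neighbouring inclusions. Focusing through the cell with unsaturated exposures keeps that loss small, and the mocks show us the background.

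So we expect roughly a third of infected, nucleoprotein-positive cells to show sharp-cornered structures, perhaps slightly fewer and some appearing as bright outlines. The rest should show round inclusions, and the mocks should show no specific staining.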